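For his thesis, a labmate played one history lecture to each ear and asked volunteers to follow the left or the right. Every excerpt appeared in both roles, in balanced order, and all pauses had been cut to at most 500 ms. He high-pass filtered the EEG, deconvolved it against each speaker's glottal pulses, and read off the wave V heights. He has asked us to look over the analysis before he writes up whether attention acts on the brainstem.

A quick reading of those heights could credit the brainstem with something the cortex did. Each long pause triggers cortical offset and onset responses whose size depends on attention. After deconvolution, they leave a slow shift that crosses zero lag and can put the two peaks on different baselines. His high-pass filter offers no guarantee, and glottal pulses appear to worsen the shift, although the evidence is sparse.

Reusing excerpts in both roles was right, since matching speakers alone would not match the stimuli. What he still needs is a mask. He should detect silences exceeding 490 ms in the left and right audio, zero the EEG whenever either side has one, and leave every sample in place. Both responses should come from that EEG, preferably with modeled auditory nerve regressors, which also need masking.

We asked for masked and unmasked plots reaching well before zero. Only when the baselines overlap should he compare the maxima at 4–9 ms. If no difference remains, a Bayes factor will show whether his data favor no effect or are simply inconclusive.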